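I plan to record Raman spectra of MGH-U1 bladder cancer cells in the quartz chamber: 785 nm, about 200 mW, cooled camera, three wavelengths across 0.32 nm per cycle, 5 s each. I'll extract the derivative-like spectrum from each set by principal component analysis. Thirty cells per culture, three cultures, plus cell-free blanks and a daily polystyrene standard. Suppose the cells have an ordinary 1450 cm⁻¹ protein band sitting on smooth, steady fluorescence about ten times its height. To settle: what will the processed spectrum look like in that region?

If this gave you a misleading spectrum despite good blanks and polystyrene, I would look first at the cells' fluorescence, which neither control reproduces. Principal component analysis picks out whatever varies most, so bleaching, or laser power changing with wavelength, could put background into the result. Your 0.32 nm excursion is about 5.2 cm⁻¹. For a band roughly 30 cm⁻¹ wide, that changes the flanks by about a quarter of the peak height, so a background ten times higher would compete if it varied by a percent or two. However, yours is steady, and such a small wavelength step barely alters its excitation. Comparing total counts between frames would readily reveal any power variation.

I also considered whether three wavelengths sample the shift too coarsely. The excursion is much smaller than the band width, so intensity changes almost linearly with wavelength, and three positions capture that slope well. Dividing the same 15 seconds more finely would add readouts without adding photons.

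You should therefore see a bipolar, first-derivative-like feature, with one positive and one negative lobe and a zero crossing at about 1450 cm⁻¹, using the central excitation wavelength for the axis. The extrema should lie roughly 10 to 15 cm⁻¹ to either side, with some asymmetry possible from overlapping CH deformation bands. Which lobe is positive is arbitrary, because a principal component has no fixed sign. The fluorescence will be largely removed, leaving a nearly flat baseline around zero that still carries its shot noise.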